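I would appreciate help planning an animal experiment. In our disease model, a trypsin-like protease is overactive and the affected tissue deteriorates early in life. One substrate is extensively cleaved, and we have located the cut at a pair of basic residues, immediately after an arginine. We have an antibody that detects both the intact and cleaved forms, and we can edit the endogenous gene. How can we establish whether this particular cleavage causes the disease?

Most people would begin by turning both basic residues into alanine, leaving the protease no alternative. That precaution may buy very little, and it can produce an animal almost as sick as one without the substrate. You could then mistake damage from your allele for failure to rescue. I suggest this plan.

1. Substitute glutamine for the P1 arginine, the residue immediately before the cut. This removes the charge with little change in size. Preserve its neighbor.

2. Screen in cells, discarding variants that are readily cut or poorly made. Passing is only permission to continue, since expression, localization and dimerization can all be normal in a protein that fails in the animal.

3. Quantify protection in tissue where the protease is unrestrained, as culture can conceal residual cleavage. On one blot, obtain r, the cleaved-to-intact ratio, for healthy animals, diseased animals and knock-ins on the disease background. Suppression equals (r_disease − r_knockin) / (r_disease − r_healthy). Add mutations only if substantial cleavage remains or several sites are demonstrably used.

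4. Establish what the allele does by itself. This is the essential control. Compare otherwise normal homozygotes with wild types, substrate knockouts and protease knockouts by survival, histology and a quantitative assay of tissue function. Similarity to the substrate knockout makes the line unsuitable. Similarity to the protease knockout suggests that normal cleavage is required.

5. Evaluate rescue at an age when the disease is evident but the allele's own defects have not appeared.

6. If there is no rescue, remove the protease from the diseased knock-ins. Improvement with no further reduction in substrate cleavage points to another action of the enzyme. Measure total substrate too, because it can disappear without being cut.

This advice derives from one protein, and it is unresolved whether the number of substitutions or the choice of residue matters more. Step 4 tests how well it holds for yours.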